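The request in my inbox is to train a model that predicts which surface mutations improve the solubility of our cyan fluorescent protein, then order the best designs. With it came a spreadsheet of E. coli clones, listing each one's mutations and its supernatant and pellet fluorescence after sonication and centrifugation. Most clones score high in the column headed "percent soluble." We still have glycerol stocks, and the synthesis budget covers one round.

My labels need attention first. Sonication can disperse fluorescent aggregates into the supernatant, so the model might learn to reward clumps that break easily. I'll regrow a subset with mEGFP as a soluble control and compare sonication against gentle B-PER detergent extraction, because evidence is informal and labs disagree. After spinning, I'll read equal-volume supernatant (S) and resuspended pellet (P), subtract background and calculate S/(S + P). If mEGFP extracts fully both ways while some clones extract well only when sonicated, I'll relabel the collection using detergent alone before training or ordering anything.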